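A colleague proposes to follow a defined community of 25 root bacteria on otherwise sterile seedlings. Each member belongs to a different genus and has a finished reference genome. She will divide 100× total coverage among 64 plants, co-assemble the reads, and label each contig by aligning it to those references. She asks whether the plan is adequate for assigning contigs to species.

Keep the plan as written. Dividing a fixed budget among many shallow samples is a concern when CONCOCT, MaxBin or MetaBAT must infer genomes from coverage patterns. They lose accuracy that way in simulations, although labs' findings differ and anyone using them should simulate their own design. Here, every contig gets its label from a sequence match to a known genome. Coverage per plant plays no part in that match, and the assembly still receives the full 100×. She should sequence all 64 plants and align as usual.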